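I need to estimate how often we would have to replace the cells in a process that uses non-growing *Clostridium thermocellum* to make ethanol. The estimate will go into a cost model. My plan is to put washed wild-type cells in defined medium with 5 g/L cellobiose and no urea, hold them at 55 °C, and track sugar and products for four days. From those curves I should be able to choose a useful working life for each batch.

That working life will depend on how I stop growth. Without nitrogen, these cells stop fermenting after about a day, with roughly half the cellobiose still there. I would end up budgeting for daily replacement on the strength of a starvation response.

Sulfur limitation halts growth while fermentation carries on, which makes it my choice for four days. That preference isn't backed by a matched comparison, so I'll build one in.

First, I'll wash one growing culture anaerobically to remove urea and sulfur sources, then split it between urea-free and sulfur-limited bottles. The latter get normal urea, no sodium sulfate, and cysteine reduced tenfold to 0.01 g/L. I mustn't add sulfide or another bulk sulfur source. Since cysteine is also my reductant, I'll deoxygenate thoroughly.

Next, I'll inoculate the sulfur-limited bottles at an OD600 of about 0.6 to 0.7, alongside complete-medium and sugar-free controls. They need about one doubling, and my clock starts when the OD levels off. I'll aim for a similar OD at arrest in the urea-free bottles and give both sets enough cellobiose to outlast the run.

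Every sample needs a glucose measurement, because sugar that is merely split hasn't been fermented. My rates and yields will use this quantity:

Fermented cellobiose = moles of cellobiose consumed − ½ × moles of glucose released.

I'll calculate rates per biomass for each interval since arrest. Even sulfur-limited cells slow quickly at 55 °C, and a four-day average would hide the very decline that sets the replacement time. Lactate will be a main product too, so I'll measure it with acetate and ethanol and label the estimate as applying to sulfur-limited cells.

If the urea-free cells stay active throughout, they will do. If both sets fade with sugar left, I'll shorten the run or try low sulfur at 45 to 50 °C, where the decline is gentler. If only the urea-free set stalls, I'll base the replacement schedule on the sulfur-limited interval rates.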